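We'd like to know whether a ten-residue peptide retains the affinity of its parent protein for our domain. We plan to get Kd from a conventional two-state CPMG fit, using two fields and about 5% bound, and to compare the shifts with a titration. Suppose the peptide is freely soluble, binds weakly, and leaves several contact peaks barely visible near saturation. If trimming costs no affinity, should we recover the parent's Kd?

Your estimate will rest on something the program assumes and never tests, that free and bound protein share a relaxation rate, R2. A model missing one effect will often mimic it by misadjusting another. For instance, a polymer film sliding over a slick coating levels quickly, and a model that disallows sliding matches it well by making the viscosity severalfold too low.

Your barely visible peaks suggest a missing effect of your own: exchange among bound conformations, which can raise bound R2 far beyond what ten residues of mass would. In these fits, the compensation turns out to be a reduced bound population. So your Kd is likely to be too high, possibly tenfold, though that figure comes from a single domain. You could conclude that trimming removed important contacts when it didn't. The shift comparison won't warn you, because |Δω| still comes out correctly.

Check that those peaks are weaker than residual free-bound broadening would make them. Obtain Kd from the titration's fast-exchanging peaks or full lineshapes, and compare that value with the parent's. For the dispersion analysis, calculate the bound population from this Kd and your total concentrations, keep it fixed, and let free and bound R2 float independently for each residue and field.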